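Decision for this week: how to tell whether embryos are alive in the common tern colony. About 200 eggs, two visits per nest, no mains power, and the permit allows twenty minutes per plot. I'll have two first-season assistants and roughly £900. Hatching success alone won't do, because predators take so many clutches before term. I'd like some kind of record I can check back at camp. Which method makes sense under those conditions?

I'd candle the eggs with a bright LED torch under a blackout cloth and film each one on a phone. It's quick, runs on batteries, and lets you check your assistants' calls at camp. Three kits with torches, soft rubber collars, phone mounts and power banks should cost around £300 if you use your own phones.

Number each egg, hold its blunt end against the light, and film for 10 to 15 seconds with focus locked, saying the nest and egg number aloud. Score it alive if you see movement or crisp red branching vessels, dead if there's a blood ring or clear breakdown, and otherwise uncertain. Tern shell markings can hide vessels and blood rings, so also score the air cell's border, which blurs as the contents break down. Sharp suggests alive, and blurred suggests dead or infertile, though blurring is inconclusive before about mid-incubation. This cue is unproven in terns, so check it against eggs that show movement or later hatch. Embryos may be invisible for the first five days or so, and late eggs are mostly dark, so look for movement at the air cell's edge.

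Allow about a minute per egg including walking. With two people candling and one recording, that's roughly 30 eggs per plot with time to leave. Aim for a first visit around days 6 to 10 and a second about a week later, when growth should settle most doubtful cases. Record predated eggs with their last known status, keeping them separate from embryo deaths.

The best alternative is a battery-powered Buddy heart monitor, which may fit within the remaining money. It's better for older, opaque eggs or if you need heart rates, but it's slower, sensitive to wind and movement, and unreliable early on, so I'd reserve it for doubtful eggs and never treat a missing signal alone as death. Flotation helps with ageing eggs, but can't reliably tell you they're alive.

Before going in, practise on incubated quail eggs if you can get them, since they're similarly blotched. Then try one plot and review the clips that evening. Daylight leaking under the cloth is the likeliest thing to spoil them, so test your blackout in full sun.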